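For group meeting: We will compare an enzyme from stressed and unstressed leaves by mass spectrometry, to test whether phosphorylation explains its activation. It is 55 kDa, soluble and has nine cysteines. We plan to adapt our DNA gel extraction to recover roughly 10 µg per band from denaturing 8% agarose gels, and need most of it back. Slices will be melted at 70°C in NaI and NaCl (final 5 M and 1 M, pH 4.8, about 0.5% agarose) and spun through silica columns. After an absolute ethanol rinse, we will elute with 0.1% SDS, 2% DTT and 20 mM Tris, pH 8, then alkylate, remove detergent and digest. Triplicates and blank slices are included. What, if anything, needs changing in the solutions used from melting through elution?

Your 10 µg is about 0.18 nmol of enzyme, containing 1.6 nmol of cysteine. That is a modest load for silica, and high salt near pH 5 should favor adsorption. Brief heating at this pH should preserve serine, threonine and tyrosine phosphates. Ethanol should keep the protein on the column, and any sodium chloride left behind will dissolve during elution. Assuming 100 µL of eluent, you have 100 µg of SDS against roughly 14 µg needed to coat the protein, so those solutions look reasonable.

The iodide needs a closer look. Taking 8% agarose down to 0.5% turns a 60 mg slice into about 1 mL, containing 5 mmol of iodide. Iodide oxidizes to iodine in air, helped by light, acid and heat. Converting less than one part per million would give enough iodine to oxidize every cysteine, and dissolved oxygen is ample for that. DNA tolerates these solutions much better than an unfolded protein with nine thiols is likely to.

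The resulting disulfides could cross-link your enzyme and reduce recovery. The DTT in your eluent can reverse those, but it arrives too late to prevent cysteine overoxidation, methionine oxidation or tyrosine iodination. These would split peptides among several masses and could distort the phosphopeptide comparison. Blank slices contain no enzyme to reveal the damage, and triplicates could all share it.

A reductant present from the start would turn iodine back into iodide, a reaction that remains fast at pH 4.8. At 20 mM, DTT would exceed the dissolved oxygen by around a hundredfold, and your later cleanup already has to accommodate it.

I would add about 20 mM fresh DTT to a freshly made, colorless NaI/NaCl solution before it touches the slices, leaving the rinse and eluent unchanged. Since the yield is still unmeasured, check recovery from one known 10 µg band before committing the leaf samples.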